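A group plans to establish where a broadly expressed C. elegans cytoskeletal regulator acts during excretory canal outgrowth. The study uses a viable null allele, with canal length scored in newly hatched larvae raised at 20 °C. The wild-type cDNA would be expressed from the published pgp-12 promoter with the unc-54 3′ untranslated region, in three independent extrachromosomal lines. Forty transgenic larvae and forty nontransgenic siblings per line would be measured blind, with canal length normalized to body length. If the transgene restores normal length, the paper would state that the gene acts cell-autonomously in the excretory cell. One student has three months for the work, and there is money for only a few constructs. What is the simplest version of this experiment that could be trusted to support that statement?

Rescue from an excretory cell promoter is the standard test, but it depends on the protein being made in the right cell at the right time.

Timing is the first concern. The canals begin extending during embryogenesis and have reached only partway along the body at hatching. A promoter from a transporter gene could switch on too late for full rescue by then. However, pgp-12 is active in the embryonic excretory cell, and late expression would produce a false negative. It could not undermine the positive result on which the statement would rest. Array loss would likewise weaken rescue rather than create it.

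Maternal contribution, observer bias and body size are covered by the nontransgenic siblings, blinding and normalization. Three lines guard against a peculiar array.

Expression elsewhere is harder to dismiss. The canals grow between the hypodermis and its basement membrane, so a broadly expressed cytoskeletal regulator could plausibly act in that neighbor. Multicopy arrays can express weakly outside the intended tissue, and the unc-54 trailer can contribute background, notably in the posterior intestine. Leakage built into the construct would recur in all three lines and be absent from the siblings, so none of the planned controls would expose it. A published reporter pattern also cannot exclude amounts too low to see but sufficient to rescue.

A hypodermal construct would test only one alternative tissue. The arrays already offer a more direct test, because they are lost spontaneously at mitosis. Larvae retaining an array elsewhere but lacking it in the excretory cell should remain mutant if action is autonomous, and should be rescued if leakage is responsible.

The group should therefore keep the design with one addition: include an excretory cell fluorescent marker and a broadly expressed nuclear marker in the arrays, and score such mosaics, visualizing canals independently of the array. Rescue that follows the array into the excretory cell would support the statement with high confidence. That outcome seems likely for a cytoskeletal regulator, although rescue at hatching may be partial.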